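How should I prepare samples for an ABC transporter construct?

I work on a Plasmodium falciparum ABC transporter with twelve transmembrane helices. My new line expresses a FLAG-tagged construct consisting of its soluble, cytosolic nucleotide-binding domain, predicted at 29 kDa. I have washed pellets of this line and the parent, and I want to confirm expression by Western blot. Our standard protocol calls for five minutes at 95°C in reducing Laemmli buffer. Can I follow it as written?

A hasty answer would treat your construct as a twelve-helix membrane protein and have you optimizing sample temperature for no reason. That concern applies when the molecule on the gel is itself very hydrophobic and spans the membrane many times. Such proteins can disappear from a blot after boiling, and sometimes even after 37°C, probably because they aggregate. They merit a room-temperature aliquot from the outset.

Your construct contains only the soluble nucleotide-binding domain. None of the membrane helices is present, so follow your standard protocol.

Lyse the pellets in reducing Laemmli buffer, heat for five minutes at 95°C, and spin briefly. Load equal amounts of the tagged line and the parent, then probe for FLAG and a loading control. Look for a band near 29 kDa that appears only in the tagged line. If there is none, make the usual checks: a FLAG-positive control, transfer efficiency, the construct and its transcript. You do not need an unheated repeat before doing so.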